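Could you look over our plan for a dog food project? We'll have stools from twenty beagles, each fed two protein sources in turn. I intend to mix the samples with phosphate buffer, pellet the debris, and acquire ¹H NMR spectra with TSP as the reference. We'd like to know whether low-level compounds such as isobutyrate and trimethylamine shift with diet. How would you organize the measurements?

Find out what lies beneath those small peaks before running the full set. In rats and chickens, unfiltered fecal water has a broad, sample-dependent background that ordinary integration credits to metabolites. That makes it worth checking for in dogs.

Record several samples from each diet and superimpose the 1–5 ppm regions on one scale. If every baseline is flat at zero and TSP is sharp, keep your plan. Narrow TSP alone is insufficient.

Otherwise, halve a few samples and ultrafilter one half of each. Use 3 kDa units freed of glycerol by ten water rinses (500 μL, 14,000 × g, 5 minutes each), and spin 350 μL of sample for 30 minutes at 14,000 × g and 4 °C. Acquire both halves and a filtered buffer blank with matching settings.

Should the blank or filtrates look distorted, examine phasing, water suppression and the filters first. Should only the unfiltered halves show background or broad TSP, filter everything from both feeding periods. Filters may retain metabolites, so measure recovery by spiking beforehand for any absolute concentrations you will report.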